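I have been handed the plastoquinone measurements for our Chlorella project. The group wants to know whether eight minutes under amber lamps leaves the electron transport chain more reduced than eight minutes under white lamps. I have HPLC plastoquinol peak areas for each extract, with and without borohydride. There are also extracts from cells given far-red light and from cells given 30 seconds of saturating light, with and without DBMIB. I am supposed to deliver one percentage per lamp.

First I need to decide what that percentage is a percentage of. Dividing the untreated peak by the borohydride-treated peak gives F, the reduced fraction of total plastoquinone. That will be my main result, listed with both references and each lamp's spectrum, intensity and duration.

It is tempting to call the saturating sample fully reduced, but that assumes stored plastoquinone sits unchanged for eight minutes. In Chlamydomonas, brief saturation may reduce about half the total, while minutes of moderate light can reduce about two-thirds, probably through exchange with storage pools. A matching DBMIB sample would only tell me that the rapidly accessible pool was saturated.

I cannot assume Chlorella behaves the same way, so I will use its own references and leave room for either outcome. My second column will be 100 × (F − F_ox)/(F_red − F_ox), with far-red as F_ox and saturation as F_red. I will label it an index, propagate the reference errors and leave it uncapped. If it passes 100%, I will request a time course with total plastoquinone per cell to look for recruitment or synthesis.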